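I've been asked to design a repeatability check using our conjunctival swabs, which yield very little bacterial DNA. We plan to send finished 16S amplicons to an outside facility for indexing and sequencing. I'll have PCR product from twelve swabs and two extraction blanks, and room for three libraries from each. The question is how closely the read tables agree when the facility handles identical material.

The natural first move is to divide each finished product into three tubes and compare the results. Would that hide anything I need? With scant template, minor contaminants differ between PCRs of one extract, so deciding which taxa really live on the eye would require blanks divided before amplification. But I'm only assessing the facility, whose work begins after that PCR. Separate amplifications would add variation it didn't cause. I'll aliquot the finished amplicons, have each aliquot indexed separately, and compare taxon proportions within each trio.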